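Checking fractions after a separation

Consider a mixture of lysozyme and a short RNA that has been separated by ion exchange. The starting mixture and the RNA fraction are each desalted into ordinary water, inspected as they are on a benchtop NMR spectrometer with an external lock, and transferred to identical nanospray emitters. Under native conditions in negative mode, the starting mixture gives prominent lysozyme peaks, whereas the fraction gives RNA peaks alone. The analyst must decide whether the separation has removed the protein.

The visibility of a protein in negative-mode native electrospray depends on the solvent from which it is sprayed. Heavy water can all but abolish protein peaks, probably through extensive sodium attachment, while RNA, neutral polysaccharides and extremely acidic proteins largely escape. Material recovered from an NMR tube often contains D₂O, and it then needs comparison with an H₂O preparation before an absence is believed.

In this example, the solvent is ordinary water throughout. An external lock requires no deuterated solvent in the sample, and none was added. The spectra can therefore be interpreted in the normal way.

First, assign the lysozyme ions in the starting mixture using m/z = (M − 1.007z)/z, where M is the neutral mass and z is the number of charges. Next, examine those positions in replicate spectra of the fraction and in a water blank. Finally, establish the detection limit by adding small, known quantities of lysozyme to the fraction.

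If the unspiked fraction consistently lacks those peaks, the separation has removed lysozyme to below that limit. A numerical purity requires an independent assay, since proteins and RNA ionize with different efficiencies.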